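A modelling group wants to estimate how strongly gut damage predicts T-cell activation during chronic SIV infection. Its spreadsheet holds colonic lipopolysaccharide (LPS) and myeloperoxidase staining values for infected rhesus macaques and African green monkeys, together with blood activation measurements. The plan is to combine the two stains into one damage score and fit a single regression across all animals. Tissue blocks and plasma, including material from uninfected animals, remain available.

Consider what produces the predictor. A section captures ordinary uptake, retained material and resident cells, plus anything disease adds. Approximately,

observed staining = species baseline + disease change + individual variation.

Subtracting one species from another therefore isolates disease only if their baselines match. Here they differ. Healthy green monkeys exceed healthy rhesus and overlap some infected rhesus, despite unbroken epithelium and nearly clean peripheral nodes. Pooling would assign high damage scores to undamaged animals and could flatten the slope.

It follows that the useful quantity is

change = observed staining − uninfected mean for that species and tissue.

Obtain each value as percentage positive area over 9–12 fields at 200×, and weigh changes against variation among controls. Measure those controls in the same batch, because no dependable conversion between species exists.

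Since retention could also change, verify the leak separately. Calculate the percentage of epithelial length damaged on claudin-3 sections, stain colon and axillary nodes for LPS and E. coli, and check plasma LPS. Then regress activation on baseline-adjusted staining or epithelial damage, allowing for species.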